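An effect can disappear while you wait to measure it, because responses shut down and laggards catch up.

Consider monkey blood cells exposed to inactivated virus. To count those making interferon, you block secretion and stain what is trapped. Sooty mangabey cells respond quickly but stop sooner than macaque cells. Apply the block late, and their interferon has already left, so they seem barely to respond.

Or consider mutant yeast that pair their chromosomes poorly because they make too few DNA breaks. Hold them in a long meiotic arrest and some build the pairing structure after all, probably because more breaks accumulate. Their defect shrinks from view.

One signal fades and another catches up, but either way you underestimate what happened early. Now try a prediction.

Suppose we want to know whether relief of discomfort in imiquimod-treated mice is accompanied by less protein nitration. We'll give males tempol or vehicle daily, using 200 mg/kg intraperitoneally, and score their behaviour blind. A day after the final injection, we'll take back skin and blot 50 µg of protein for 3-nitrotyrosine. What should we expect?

Once again, a long interval separates the trigger from the only sample, giving recovery time to finish. Tempol's action is brief, like the mangabey response, and nitration catches up with the controls, like pairing in the yeast. Perhaps nitrated proteins turn over quickly and inflammation replaces them, though that is untested. Expect more comfortable mice with unchanged blots, and a temptation to conclude that relief has nothing to do with nitration.

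In this model, however, the signal is reduced within half an hour of a dose and has returned to diseased levels a day later. It doesn't store a history of protection. So collect skin 30 minutes after injection, using a separate cohort to leave the behavioural tests undisturbed. Match vehicle controls for both injection and cream timing, and freeze the skin immediately. Keep the 24-hour groups to test whether the suppression lasts.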